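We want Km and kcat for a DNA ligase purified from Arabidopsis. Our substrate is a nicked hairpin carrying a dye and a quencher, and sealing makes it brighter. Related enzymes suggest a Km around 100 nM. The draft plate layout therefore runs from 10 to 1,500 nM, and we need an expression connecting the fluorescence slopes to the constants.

Let a and b be the calibration slopes of nicked and sealed beacon. With starting substrate S and product P, fluorescence above background is F = a(S − P) + bP. Differentiating gives v = (dF/dt)/(b − a).

This assumes that light follows sealing promptly. At high beacon concentrations the response can lag, making the early slope too small. Rates then appear to fall, which should pull fitted Km and Vmax downward or produce a false Ki. Static standards cannot be assumed to repair a delay.

The expression therefore holds only below a ceiling. Put eight triplicate concentrations between 10 and 225 nM, with diagnostic wells at 300, 600 and 1,200 nM. Trouble may start near 300 nM, but that figure is poorly established, so cut safely below any lag or downturn you see. Check a downturn by measuring early product amounts on a urea gel with labelled, quencher-free substrate.

Fit valid rates to v = Vmax·S/(Km + S), and calculate kcat = Vmax/[E]. At twice Km, v is only two-thirds of Vmax, so report kcat as extrapolated.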